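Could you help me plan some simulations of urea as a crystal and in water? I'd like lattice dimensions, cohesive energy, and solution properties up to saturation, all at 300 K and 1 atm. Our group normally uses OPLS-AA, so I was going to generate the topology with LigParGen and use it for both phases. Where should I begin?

Begin with the full tabulated OPLS-AA set or GAFF-D3. LigParGen's urea amounts to a different force field and overestimates solution density. It can also leave the crystal amorphous despite convincing minimized lengths and cohesive energy, though only a solitary, visually evaluated case shows this.

Run the experimental crystal for about 10 ns with each axis scaling separately, and confirm that its packing survives and its lengths stay near experiment. Next, compare solution density and diffusion with measured values. Keep the model that matches what you need in both phases.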